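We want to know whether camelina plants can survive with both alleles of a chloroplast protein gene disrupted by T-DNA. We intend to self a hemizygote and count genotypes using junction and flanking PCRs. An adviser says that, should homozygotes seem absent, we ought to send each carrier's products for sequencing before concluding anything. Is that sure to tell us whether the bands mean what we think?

Yes, provided the reads cover bases distinguishing related copies. A hemizygote has an intact target, so its flanking read matches the junction's genomic sequence. A homozygote has none, so any normal-sized band comes from elsewhere, as happens at one camelina site. Without sequencing, living homozygotes can thus be counted as missing. Compare each plant's own reads, alongside wild type. If a dozen or more carriers all match, suspect an abnormal insertion and test another before claiming lethality. If some consistently mismatch while wild type matches, redesign the primers and recount.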